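Measurements that pass through one fallible step can be unanimous and wrong. Their agreement says little about any error introduced at that step.

In virology, drugs against the herpes simplex polymerase and deletion of its gene both stop host transfer RNA from rising. The apparent need for genome replication is false, as a different nonreplicating mutant shows. Both interventions also reduce total viral RNA, which possibly explains their agreement.

In farm surveys, feed invoices and interviews can yield the same undercount of herds given medically important antimicrobials. Products supplied by veterinarians never reach the mill's accounts and may go unmentioned by producers. Prescriptions and veterinary sales records expose the gap.

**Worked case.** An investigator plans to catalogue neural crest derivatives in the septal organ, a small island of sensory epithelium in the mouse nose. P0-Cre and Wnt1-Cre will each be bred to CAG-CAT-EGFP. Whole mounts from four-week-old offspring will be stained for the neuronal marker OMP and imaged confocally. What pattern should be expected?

The two routes converge on one reporter, so its limitations will shape both results. The drivers are equivalent to the paired survey sources, and any descendant lacking detectable EGFP to a herd absent from both. The catalogues may well match, while making the lineage appear narrower than it is.

Experience in the main olfactory epithelium suggests where to look. There, CAG-CAT-EGFP can label basal, supporting and gland cells with either driver, but no receptor neurons, whereas P0-Cre with ROSA26-lacZ labels a neuronal subset. Results from other groups are mixed, so blank neurons in the septal organ are a possibility to test.

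The investigator should add ROSA26-lacZ, which differs in locus and promoter, and stain both reporters with antibodies. Each must be shown to recombine when the drivers act. Each should also be crossed to a germline Cre, and its negatives set aside unless nearly all OMP-positive septal organ cells are labelled at four weeks.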